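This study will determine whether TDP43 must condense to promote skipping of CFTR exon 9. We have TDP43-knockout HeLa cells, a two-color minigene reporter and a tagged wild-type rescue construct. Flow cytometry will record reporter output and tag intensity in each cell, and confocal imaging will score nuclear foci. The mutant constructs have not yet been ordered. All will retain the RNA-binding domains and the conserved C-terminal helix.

Build the decisive mutant by changing only the phenylalanines in the C-terminal disordered segments to serine, keeping the tryptophans, tyrosine and helix. This blocks condensation while largely preserving splicing. Replacing every aromatic would mislead us even with the helix intact, because the two flanking tryptophans support skipping although droplets form without them. We will mutate those separately. After confirming loss of condensation, we will compare skipping-dependent signal divided by constitutive signal at matched tag intensity. Retained skipping will count against a requirement for visible condensation, whatever broader mutants do.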